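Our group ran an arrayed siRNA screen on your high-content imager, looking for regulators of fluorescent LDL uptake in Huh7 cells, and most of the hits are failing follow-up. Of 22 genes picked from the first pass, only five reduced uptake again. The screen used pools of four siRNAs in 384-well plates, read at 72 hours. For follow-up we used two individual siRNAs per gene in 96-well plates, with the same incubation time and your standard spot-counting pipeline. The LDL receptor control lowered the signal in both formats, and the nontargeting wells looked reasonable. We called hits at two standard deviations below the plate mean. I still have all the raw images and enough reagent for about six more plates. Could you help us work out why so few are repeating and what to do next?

Most likely, many first-pass hits were false positives, and five of 22 is not unusual for an siRNA screen. The LDL receptor control shows that both formats detect a strong effect, but it does not validate weaker hits. I would reanalyze your images before using any plates, considering these causes in order.

1. Chance and plate position may explain many hits. With normally distributed noise, your cutoff selects about 2.3% of wells, or seven to nine per full plate. Compare that with your hit count, plot heat maps for edge and dispensing patterns, and rescore with robust z-scores, or B-scores if there are row or column trends and genes were randomly placed.
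2. Off-target effects can make a pool score reproducibly while individual siRNAs fail. Retesting the original pool alongside its four components separates this from chance.
3. Cell loss or segmentation errors can mimic reduced uptake. Plot signal against nuclear count and inspect the spot overlays. Compare integrated LDL intensity per cell too, because spot counts can miss dimmer endosomes or merge clustered ones.
4. Some real hits may have been missed because the two individual siRNAs knocked down poorly. Check this by qPCR for your strongest unconfirmed candidates.

Then use three plates for independent repeat transfections in the original 384-well format. All 22 genes, each with the pool and four single siRNAs in duplicate, take 220 wells. That leaves 20 inner wells for scattered nontargeting and LDL receptor controls if you fill the outer two rows and columns with medium. Score against the nontargeting wells, since the mean of a plate full of hits is biased.

A pool that fails again was probably noise, one active siRNA suggests an off-target effect, and two or more make a credible hit. Save the other three plates for survivors and new candidates from rescoring, adding transferrin uptake to test specificity. Confirm the best genes by CRISPR or siRNA-resistant rescue, starting with your five repeaters.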